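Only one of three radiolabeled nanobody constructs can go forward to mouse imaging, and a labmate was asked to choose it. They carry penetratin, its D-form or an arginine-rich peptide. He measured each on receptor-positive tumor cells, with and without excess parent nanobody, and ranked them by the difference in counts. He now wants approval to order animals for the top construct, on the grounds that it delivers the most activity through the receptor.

The order should wait, because this ranking may reward displaceable stickiness. Parent nanobody can suppress part of a penetratin construct's binding to nominally receptor-negative cells. His differences therefore guarantee no minimum of receptor delivery. Since background behavior varies with peptide and stereochemistry, the error need not cancel between candidates and could change the winner.

He should retest every construct on the tumor line and its knockout, each with and without blocker, under identical conditions. Labeled parent nanobody belongs alongside as a control that should block almost entirely and scarcely bind the knockout.

After normalizing to added activity and cell amount, he should score each construct as its blocking drop on tumor cells minus its own blocking drop on knockout cells. Dividing by total tumor-cell binding gives the specific fraction. He should weigh both numbers, with all four errors propagated.

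This scoring has not been validated. Similar blocked values on both lines support it, while a higher tumor-cell residual calls for titrating blocker on both. Candidates that differ by less than their uncertainty remain tied.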